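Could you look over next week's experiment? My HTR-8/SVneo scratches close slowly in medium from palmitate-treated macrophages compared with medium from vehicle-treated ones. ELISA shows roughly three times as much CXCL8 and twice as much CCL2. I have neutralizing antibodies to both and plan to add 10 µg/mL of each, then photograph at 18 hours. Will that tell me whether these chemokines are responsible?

That dose could hide a rescue. Trophoblasts appear to need baseline CXCL8 and CCL2, so near-complete blockade may itself slow them. Aim to remove just the surplus.

Try 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL in the scratch assay, with each antibody separately and both together, shifting the range for potency. Run everything in both media with IgG-matched isotypes. Take the lowest dose that returns closure to about the vehicle-medium isotype level without slowing vehicle-medium wells. Evidence for this bell-shaped response is limited, so check it by adding graded chemokines to vehicle medium.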